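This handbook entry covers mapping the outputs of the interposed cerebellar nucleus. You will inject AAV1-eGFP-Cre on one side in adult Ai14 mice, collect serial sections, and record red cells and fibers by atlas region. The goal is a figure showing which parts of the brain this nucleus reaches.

1. Use a small volume, aimed dorsally away from the superior cerebellar peduncle. Even contained-looking injections tend to infect some parabrachial neurons, and minimal Cre activates the reporter. This placement is workable, though not proven better, and can miss targets.

2. When a parabrachial target matters to your claim, co-inject a differently colored, Cre-independent, non-transsynaptic marker. Reporter alone is ambiguous because parabrachial cells also receive cerebellar input.

3. Examine the entire ipsilateral parabrachial nucleus, its targets, and neighboring cerebellar, vestibular and cochlear nuclei. Marker-filled parabrachial cell bodies suggest leakage or retrograde uptake. Their absence lowers suspicion without excluding trace infection.

4. Try excluding animals with substantial direct infection, to see whether a target persists without them.

5. Check the map against conventional tracing, because leakage can repeat in every animal.

6. Above all, separate established targets from unexpected ones with parabrachial input, such as amygdala and reuniens, whose labeling may not be cerebellar. Draw the established ones normally, and mark the others unresolved until each step is independently confirmed, for example retrogradely.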